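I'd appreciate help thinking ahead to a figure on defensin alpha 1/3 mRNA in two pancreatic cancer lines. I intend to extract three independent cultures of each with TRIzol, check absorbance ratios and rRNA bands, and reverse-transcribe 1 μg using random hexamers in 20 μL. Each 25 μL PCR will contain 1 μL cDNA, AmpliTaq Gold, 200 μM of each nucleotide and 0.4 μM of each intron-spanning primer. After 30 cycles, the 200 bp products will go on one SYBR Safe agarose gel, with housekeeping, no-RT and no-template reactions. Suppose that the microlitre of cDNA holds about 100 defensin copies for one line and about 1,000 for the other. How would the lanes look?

The appearance of the lanes depends on how much DNA 30 cycles can make. One 200 bp molecule weighs about 2.2 × 10⁻¹⁰ ng. Allowing the first cycle to copy the single-stranded cDNA, perfect doubling would turn 100 copies into roughly 12 ng and 1,000 copies into roughly 120 ng. At 90% efficiency, the yields would be nearer 3 and 30 ng.

An endpoint PCR can hide a difference if the reactions reach a plateau. Here, 10 pmol of each primer sets a ceiling of about 1.3 μg, and the nucleotides could support several times that. Product reannealing and limited enzyme usually slow amplification earlier, at roughly a few hundred nanograms. The richer sample might just begin to slow at perfect efficiency, but the poorer one would need at least another five or so cycles to catch up. A plateau therefore will not erase the difference.

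The opposite risk is that the weaker product is too faint to see. SYBR Safe detects roughly a nanogram to a few nanograms per band, so loading only 5 μL, or amplifying inefficiently, could lose it. Loading most of each reaction, in equal volumes, and giving AmpliTaq Gold its full heat activation should keep it near or above that limit.

The gel should show a clear 200 bp band in all three lanes from the 1,000-copy line and a much fainter, possibly barely visible, band in the three from the 100-copy line. The product masses should differ by close to tenfold, although brightness is only semiquantitative. The no-RT and no-template lanes should lack that band. Housekeeping bands should be strong and similar, but will probably have saturated, so they confirm successful cDNA synthesis more than equal input.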